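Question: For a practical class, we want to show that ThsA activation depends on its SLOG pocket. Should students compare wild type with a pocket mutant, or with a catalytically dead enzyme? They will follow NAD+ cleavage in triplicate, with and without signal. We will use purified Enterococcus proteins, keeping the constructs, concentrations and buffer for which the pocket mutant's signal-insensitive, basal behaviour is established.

Best answer: Whenever a mutation is supposed to remove a single ability, ask what else relies on that part. A sensor that also keeps an enzyme quiet can switch it on when damaged. That is probably why pocket mutants of Bacillus cereus ThsA drain NAD+ in leaves without a signal producer, and can kill the tissue.

To be caught that way, though, you need a mutant whose baseline is raised in your system, which is the risk when changing ortholog or host. You are changing neither. Yours is the Enterococcus protein in vitro, under the very conditions where it behaves as intended.

Use the pocket mutant. A dead enzyme would stay silent however activation worked, and so says nothing about the pocket. Have students compare initial rates, expecting signal to accelerate only wild type.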